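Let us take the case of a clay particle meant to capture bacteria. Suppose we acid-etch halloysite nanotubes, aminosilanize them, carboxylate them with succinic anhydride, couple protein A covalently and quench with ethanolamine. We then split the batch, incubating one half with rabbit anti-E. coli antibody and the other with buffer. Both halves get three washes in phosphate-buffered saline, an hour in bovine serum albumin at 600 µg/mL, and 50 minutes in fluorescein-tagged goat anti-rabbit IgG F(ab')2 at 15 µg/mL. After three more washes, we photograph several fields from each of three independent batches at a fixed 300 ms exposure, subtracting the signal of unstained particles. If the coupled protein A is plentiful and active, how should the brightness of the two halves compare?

Your comparison depends on whether the fluorescent reagent can stay on the particles without rabbit antibody. In the antibody half, protein A will hold rabbit IgG strongly through its Fc region, and that interaction should comfortably survive washes in phosphate-buffered saline. Each captured IgG can then bind several labelled fragments. At 15 µg/mL, roughly 140 nM, 50 minutes is ample for staining.

The obvious worry is that the buffer half has plenty of vacant protein A, which might capture the secondary directly. However, an F(ab')2 fragment lacks the Fc region. Protein A can also bind certain Fab variable domains, but goat immunoglobulin binds it weakly even when intact. This route would need to rival the capture of rabbit IgG to erase the difference, which is very unlikely. For the same reason, any trace of bovine IgG in the albumin is a minor concern, especially as the rabbit antibody is loaded first.

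The other possibility is adsorption to the clay, since etched halloysite has a large surface area and may retain some positively charged amines. Your unstained subtraction removes autofluorescence but not this background. Still, succinylation leaves a largely negative surface, protein A covers part of it, ethanolamine quenches the reactive esters, and albumin goes on first at forty times the secondary's mass concentration. Some sticking will remain, particularly within aggregates, but it should be similar in both halves and small beside the signal from a well-loaded antibody layer.

The half given rabbit antibody should therefore be clearly brighter in all three batches, probably by severalfold or more as a rough estimate, with the buffer half showing only faint fluorescence above unstained particles. Provided 300 ms does not saturate the camera, that difference is good evidence that the particles carry rabbit antibody. Whether they capture E. coli needs its own binding assay.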